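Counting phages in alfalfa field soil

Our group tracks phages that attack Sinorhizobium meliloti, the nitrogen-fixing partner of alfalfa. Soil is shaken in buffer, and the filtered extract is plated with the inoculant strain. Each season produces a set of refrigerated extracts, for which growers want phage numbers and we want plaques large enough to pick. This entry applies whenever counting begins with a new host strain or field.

Most people reach for 0.5–0.75% top agar, then try agarose if plaques look small. The first can undercount severalfold. The second can lower counts and at least halve plaque width relative to equally dilute agar.

1. Begin with 0.3% bacteriological agar over a 1.5% base, because a looser gel probably lets phages spread farther.
2. Plate the same dilutions at 0.2%, 0.3% and 0.5%, in duplicate, three independent times, because this starting point has little testing across hosts. Add roughly 0.15% agarose for jumbo phages (genomes over 200 kb), which may benefit.
3. Match cell density, overlay volume and incubation, so that only the gel differs.
4. Allow 30 minutes on a level bench near 20 °C, and longer at 0.2%, because soft layers can slip.
5. Compute plaques ÷ (mL plated × dilution) and find where log titers flatten. This decisive check shows that further softening recovers nothing more.
6. Standardize on the softest stable overlay in that range with unmerged plaques, because changing recipes spoils comparisons between seasons.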